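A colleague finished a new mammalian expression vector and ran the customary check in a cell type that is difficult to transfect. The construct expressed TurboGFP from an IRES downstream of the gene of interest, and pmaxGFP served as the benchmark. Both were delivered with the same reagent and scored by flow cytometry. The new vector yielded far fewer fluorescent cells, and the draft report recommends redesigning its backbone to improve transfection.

The recommendation is premature because the vectors carry different reporters. Although TurboGFP is closely related to the kit's GFP, substituting it reduces brightness and leaves more expressing cells hidden in autofluorescence. Its position adds another handicap. A first cistron gives roughly two-thirds of monocistronic expression, and an IRES-driven second gives about a third of that.

The essential repair is to move the whole insert, with its translation start contexts, into the control backbone, so that reporter and position both match. Call the new vector A, this derivative B and the untouched control C. Transfect the target cells with equimolar DNA on different days, including a nonfluorescent plasmid to set the gate.

Within each day, calculate A/B for the vector effect and B/C for the insert effect, using both percent positive and intensity. Redesign is justified only if A falls below B, and it should begin with the promoter and intron. No standard correction can rescue the existing data, because the reporter penalty rests on little evidence and must be measured locally.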